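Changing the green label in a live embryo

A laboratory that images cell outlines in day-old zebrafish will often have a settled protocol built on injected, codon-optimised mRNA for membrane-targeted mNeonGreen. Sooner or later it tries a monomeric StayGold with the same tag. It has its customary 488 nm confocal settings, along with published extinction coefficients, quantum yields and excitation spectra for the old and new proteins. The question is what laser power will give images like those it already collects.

Set the power from brightness measured in embryos. Purified-protein values suggest turning the laser down, but can overpredict signal roughly 1.5- to 3-fold, so even a cautiously discounted estimate may supply half the power needed. Folding, maturation and persistence all affect signal in an animal, although the cause of this shortfall is unknown.

Each monomer needs its own starting value. mStayGold only matches mNeonGreen, so keep the power unchanged. StayGold-E138D is about half as bright, so double it. mBaoJin is also dimmer and needs a calibrated increase. What all three offer is slower bleaching.

To calibrate, co-inject each green mRNA with equally tagged mScarlet3 mRNA, about 40 pg each, and image about 20 embryos per construct at identical settings. Subtract laser-off backgrounds and calculate each embryo's green-to-red ratio, which controls for injection variability. Relative brightness B is the candidate's mean ratio divided by mNeonGreen's. Below saturation, new power equals old power divided by B.

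The starting values come from one confocal system, so confirm the raw signal and remeasure for other stages, fusions or temperatures.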